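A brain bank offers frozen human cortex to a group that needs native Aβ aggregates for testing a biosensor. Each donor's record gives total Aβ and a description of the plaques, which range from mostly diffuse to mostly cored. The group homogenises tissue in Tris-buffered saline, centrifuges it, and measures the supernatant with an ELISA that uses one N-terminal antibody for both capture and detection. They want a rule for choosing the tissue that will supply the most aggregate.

The rule follows from tracing where the Aβ goes. For a fixed tissue mass, let S be the small soluble aggregates, D the diffuse deposits and P the dense plaque material. Ignoring monomer, the total is

T = S + D + P.

In plaque-rich tissue, S is a small part of T. Homogenisation releases some deposited material as fragments too small to pellet at 16,000 g. Call the released fractions a for diffuse deposits and b for dense plaques. Treating assay response as roughly equal across pools, and absorbing volume into the units, gives

C16 ≈ S + aD + bP.

Loose deposits should disperse much more readily than cores, so a should greatly exceed b. A large P therefore raises T while adding little to C16. Conversely, a large D can give the highest C16 even when T and S are low. Rapid aggregation into loose deposits can produce just this combination, draining S while filling D.

At 100,000 g, the large fragments mostly sediment, leaving

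C100 ≈ S.

The two spins thus rank different quantities and can give opposite orders. Subtracting and dividing gives the sedimentable share:

(aD + bP)/C16 ≈ 1 − C100/C16.

Release from diffuse plaques is a plausible model resting on limited mouse evidence, so human tissue must be checked directly.

1. Fix the buffer, homogenisation, final spin and antibodies, because a, b and assay response depend on the procedure.
2. Shortlist diffuse-rich cortex for 16,000 g. Do not carry that preference over to 100,000 g, where tissue with cored plaques may do better.
3. Split each candidate's 16,000 g supernatant, spin one part at 100,000 g, and measure both in dilution series.
4. For the fraction needed, rank by volume multiplied by the dilution factor reaching target signal.
5. If the sedimentable share is high, mix while dispensing, avoid further clarification, and verify aliquot agreement and freezing recovery. Confirm that the biosensor also detects this fraction.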